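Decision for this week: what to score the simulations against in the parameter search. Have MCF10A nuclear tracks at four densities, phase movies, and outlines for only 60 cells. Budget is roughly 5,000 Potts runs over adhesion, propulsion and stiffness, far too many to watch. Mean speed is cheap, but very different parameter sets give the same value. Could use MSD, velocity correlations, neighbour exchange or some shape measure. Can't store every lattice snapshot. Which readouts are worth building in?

I'll score against three readouts at each density:

1. MSD at short, intermediate and long lags captures speed, persistence and caging.
2. Neighbour retention measures rearrangement, using Delaunay neighbours for both nuclei and simulated centroids.
3. Velocity correlation length, after subtracting drift, captures collective motion.

I'll hold back shape index (perimeter/√area) to check the finalists, since 60 outlines are too few to drive the fit and lattice perimeters need correcting. If adhesion and stiffness still trade off, I'll outline more cells and fit shape too.

Each run will save centroids, areas, perimeters and connected components per cell at the movie frame interval, plus its seed and final lattice, so I can rescore later. Propelled cells can fragment and slip through neighbours, inflating speed in crowds, so I'll reject runs with persistent fragmentation and rerun the finalists with connectivity enforced.

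I'll scale errors by variation between experiments, weight the readouts equally, and first spend 200 runs checking that the score roughly recovers known parameters.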